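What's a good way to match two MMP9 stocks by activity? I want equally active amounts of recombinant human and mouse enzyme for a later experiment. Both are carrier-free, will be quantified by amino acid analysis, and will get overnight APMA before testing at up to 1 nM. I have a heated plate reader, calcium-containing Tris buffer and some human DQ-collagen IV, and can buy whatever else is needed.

Best answer: Most people would first question the suppliers' stated concentrations, but your amino acid analysis takes care of that.

The less obvious issue is that you're calibrating one species' enzyme against another's. That only works on a substrate that both attack. Otherwise the apparent shortfall in one stock says little about how much active enzyme it contains, and any correction based on it will be wrong.

Suppose you used the collagen you have. The human enzyme at 1 nM should give a steady rise over three hours, while the mouse enzyme would probably track the blank. You'd be tempted to add far too much of it, or send it back. Mouse MMP9 reportedly shows no detectable digestion of this reagent even when active. There isn't much evidence, and it's unknown whether the collagen's human origin matters or the mouse enzyme is simply poorer at cutting collagen IV.

Either way, don't assume that the two are equivalent on human collagen IV. Buy DQ-gelatin and match them on that. Use 25 µg/ml, read for 30 minutes, and make twofold dilutions from 0.25 nM human and 1 nM mouse enzyme. Where initial rates are proportional to concentration, subtract the no-enzyme slope and divide by enzyme concentration. Use those measured values, and not the starting concentrations, to choose amounts that give equal rates. Label the stocks as matched on gelatin, because you should still expect only the human one to give a signal on that collagen at 1 nM.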